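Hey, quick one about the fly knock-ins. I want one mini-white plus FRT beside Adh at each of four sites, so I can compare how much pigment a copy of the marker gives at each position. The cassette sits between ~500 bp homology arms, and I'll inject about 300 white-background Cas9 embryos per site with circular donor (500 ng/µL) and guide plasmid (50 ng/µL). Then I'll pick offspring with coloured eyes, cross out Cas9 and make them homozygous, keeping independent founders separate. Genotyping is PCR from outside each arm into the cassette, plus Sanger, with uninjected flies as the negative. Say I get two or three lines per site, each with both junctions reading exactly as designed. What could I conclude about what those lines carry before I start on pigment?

Let's draw what those PCRs see. Junction genotyping comes from targeting with linear fragments, where two correct ends usually suggest one clean replacement. It relies on both ends belonging to the same cassette, and our circular donor doesn't guarantee that.

Repair can copy around the plasmid, or incorporate the whole circle by a crossover-type event. We then get genome, left arm, cassette, right arm, backbone, left arm, cassette, right arm, genome. The left PCR reads the first cassette and the right PCR reads the second, both perfectly. The eyes are coloured, and uninjected flies are still negative.

Is that common enough to matter? Whole-plasmid integration is a familiar outcome with circular donors in flies, and nothing here selects against it. Even at a rough rate of one in five, ten lines would have nearly a 90% chance of including one. Picking stronger eye colours could enrich for them, and extra mini-white would look just like a position effect.

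So we can conclude that each line has marker sequence at the intended site with correct outer junctions, but we can't yet call it single-copy or backbone-free. Some lines probably won't be. Before measuring pigment, let's run PCRs for the backbone and its junctions with the arms, then long-range PCR between the two outside primers, requiring the single-cassette size in homozygotes. We should also count cassettes by digital PCR or Southern blot, allowing for endogenous white sequence, and keep only single-copy, backbone-free lines.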